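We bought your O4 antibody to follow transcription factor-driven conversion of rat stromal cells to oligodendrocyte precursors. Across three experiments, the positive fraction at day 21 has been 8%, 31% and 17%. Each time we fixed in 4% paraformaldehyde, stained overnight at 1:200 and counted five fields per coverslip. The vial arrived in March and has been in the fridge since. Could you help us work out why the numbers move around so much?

My best bet is real variation in conversion between experiments, amplified by counting only five fields. Viral dose, cell passage and starting density all affect the yield, so use one frozen cell batch, one plating density and single-use aliquots of one virus preparation. Check factor expression around day 3 to see whether delivery predicts the final percentage.

Sampling is the quickest thing to test, because converted cells often sit in patches. Recount your existing coverslips blind, using a tile scan or at least 20 fields chosen in the DAPI channel, aiming for 1,000 cells or more. If the three results converge, sampling was the problem. Record positive cells per area too, since overgrowth of unconverted cells lowers the percentage.

Staining is the next suspect. O4 recognises surface lipids, mainly sulfatide, so Triton or methanol can strip or redistribute the signal, and variable fixation can alter background. Try staining live cells for 20 to 30 minutes at 4°C, comparing 1:50, 1:100 and 1:200, then wash gently, fix for 10 minutes and apply an anti-mouse IgM secondary. If you prefer fixing first, keep the timing constant and leave detergent out of every buffer.

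The vial is less likely to be responsible, as deterioration should give a steady decline. Do check its age against the datasheet's storage limit, since some formulations keep only briefly in the fridge, and spin it before use because IgM can aggregate.

For the next run, stain three sister coverslips by each method, alongside untransduced cells, an IgM isotype control and, ideally, primary rat oligodendrocyte lineage cells. If live staining tightens the replicates, switch to it. If replicates agree and the positive control is consistent but experiments still differ, the variation is in the cultures. Flow cytometry is a useful fallback for very patchy cultures.

If your cells are adipose-derived and your mix includes Sox10, day 21 is early, and O4 may partly be tracking delivery and growth of transduced cells, since Sox10 alone can induce it without full conversion. To check, add a Sox10-only control and count branched cells positive for myelin-associated glycoprotein (MAG) at four to six weeks.

If the positive control is weak by both methods, send us the lot number and images so we can investigate the vial.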